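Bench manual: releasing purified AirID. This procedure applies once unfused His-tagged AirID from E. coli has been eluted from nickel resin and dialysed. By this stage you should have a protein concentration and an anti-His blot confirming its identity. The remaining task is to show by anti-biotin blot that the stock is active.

Working AirID lacks the detectable self-biotinylation band of BioID and TurboID, although bait fusions can acquire one.

1. Mix the stock with biotin, ATP and unbiotinylated AviTag–MBP, because activity needs a separate target to become visible.
2. Prepare a duplicate without enzyme, since bacterially produced substrate may already carry some biotin.
3. Blot both and read the substrate near 45 kDa. Increased signal confirms catalysis, though not proximity labelling.
4. Disregard a blank at AirID's position, since good and dead stocks both give one. Evidence is limited, and longer exposures might reveal traces.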